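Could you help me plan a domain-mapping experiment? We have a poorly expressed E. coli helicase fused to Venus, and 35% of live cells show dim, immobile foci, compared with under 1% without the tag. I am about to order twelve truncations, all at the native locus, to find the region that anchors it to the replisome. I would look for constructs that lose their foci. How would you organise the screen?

Hold the order until you have made one more construct: remove the entire helicase coding sequence, leaving Venus with the same transcription and translation signals. Unfused Venus can produce immobile-looking foci in nearly a third of cells, even at fork-like sites. Your truncations might all keep their spots, or differ merely through expression, without revealing any anchor. Findings vary between groups, so this strain is your own check.

Confirm comparable growth and brightness, then score it beside the full-length fusion in independent sessions, separating stable from transient foci. With stable fractions b and f respectively, your usable signal is approximately (f − b)/(1 − b), assuming independent sources. A few points of difference cannot support a screen.

Also image washed, non-growing stationary cells in salts, and calibrate sensitivity with DnaX and single-copy HolA fusions.

If full-length helicase clearly exceeds both Venus alone and its non-replicating control, order the truncations and map the loss of that excess. If there is no excess over Venus, report binding as undetected at your calibrated copy number and use a more sensitive assay, since weaker association remains possible.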